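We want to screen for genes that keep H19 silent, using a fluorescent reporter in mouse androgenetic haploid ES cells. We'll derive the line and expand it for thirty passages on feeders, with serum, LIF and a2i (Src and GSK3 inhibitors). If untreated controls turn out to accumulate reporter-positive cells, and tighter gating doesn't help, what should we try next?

Best answer: Your screen needs a silent state to persist through months in the medium that started the line. When such a state decays spontaneously, the culture itself imitates the perturbation you're seeking.

H19 silencing depends on paternal methylation, which gradually disappears in serum plus a2i, as does IG-DMR methylation. Serum is probably the reason. Those bright cells could thus have lost their imprint, and would give false hits.

Bisulfite-sequence both regions in bright and dim cells. If loss is confirmed, rederive with feeders, a2i and 1,000 U/mL LIF present from blastocyst plating. Allow 15% serum for the outgrowth and one or two passages only, as leaving it out entirely prevents successful passaging. Then expand and screen in serum-free N2B27 with the same additives, starting from a reporter clone highly methylated at both regions.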